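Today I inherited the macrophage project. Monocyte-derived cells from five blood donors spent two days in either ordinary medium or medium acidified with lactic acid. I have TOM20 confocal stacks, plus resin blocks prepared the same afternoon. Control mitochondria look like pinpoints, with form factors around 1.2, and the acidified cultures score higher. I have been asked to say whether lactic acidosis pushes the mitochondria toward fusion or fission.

I can't get the direction from that increase. Pinpoints are almost circles, so sprouting a bud during division could raise their score as readily as lengthening would. I need sizes first. I'll have the blocks sectioned for electron microscopy, measure the longest edge-to-edge distance on 100–150 profiles per condition, and compare distributions and donor means. If the treated profiles are smaller, I'll write "consistent with fragmentation." If they are longer and the stacks show continuous tubules, I'll favor elongation. Budding itself stays an inference unless I film it.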